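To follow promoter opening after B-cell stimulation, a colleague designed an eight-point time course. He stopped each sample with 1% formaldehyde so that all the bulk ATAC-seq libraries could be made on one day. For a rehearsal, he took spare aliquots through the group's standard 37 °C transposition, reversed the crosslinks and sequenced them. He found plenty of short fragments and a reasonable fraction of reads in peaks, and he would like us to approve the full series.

The setting to reconsider is 37 °C, which he inherited from work on unfixed cells. Native nuclei lose transcription start site (TSS) enrichment at 55 °C, but fixed nuclei gain roughly 1.5-fold. His question concerns promoters, so he is probably giving away the signal he most needs. Neither of his checks would reveal this. Reads in peaks barely move with temperature after fixation, and the short-fragment share is unreliable for ranking protocols.

I recommend a second rehearsal.

1. Prepare matched tubes, each holding 20,000 permeabilised nuclei in 6.6 µL PBS with 0.04% BSA.
2. Give each tube 10 µL 2× Nextera or Omni buffer, 0.2 µL 1% digitonin, 0.2 µL 10% Tween-20, 2 µL water and 1 µL loaded Tn5.
3. Hold half the tubes at 55 °C and half at 37 °C for 30 minutes in thermocyclers, without shaking.
4. Add 60 µL of 10 mM Tris, pH 8.5, containing 0.067% SDS and 1.33 mg/mL proteinase K. Incubate for 15 hours at 65 °C and 1,000 rpm, then purify, amplify and sequence.
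5. Compare TSS enrichment, meaning peak aggregate coverage near TSSs over coverage 2 kb away, alongside the mitochondrial fraction and the fraction of nuclear reads in pooled peaks. Inspect the promoters of interest too.

This check matters because support for the hotter reaction is narrow and may not extend to his cells. If promoters improve, he should adopt 55 °C and accept slightly thinner enhancer coverage. He must also allow for more mitochondrial reads. Minimum depth is the required nuclear reads divided by one minus the mitochondrial fraction, so losing half means ordering double.

All eight time points must then share one temperature. Otherwise, a technical shift in motif accessibility could pass for a response to stimulation.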